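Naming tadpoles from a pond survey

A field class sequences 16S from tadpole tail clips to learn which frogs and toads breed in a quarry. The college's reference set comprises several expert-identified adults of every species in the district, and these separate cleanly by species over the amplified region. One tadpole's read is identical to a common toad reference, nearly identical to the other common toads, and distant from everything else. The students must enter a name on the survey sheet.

Barcode matches arise when software aligns a read with named references and ranks the similarities, so each answer inherits a reference's label. Even an identical complete mitogenome can mislead if it is misnamed, especially when the true species is unrepresented. Here, however, all local candidates are covered by independently identified adults that group correctly for this region. The ordinary reading therefore holds. The students should confirm that the alignment spans the read, enter common toad, and note the reference number and percentage identity.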